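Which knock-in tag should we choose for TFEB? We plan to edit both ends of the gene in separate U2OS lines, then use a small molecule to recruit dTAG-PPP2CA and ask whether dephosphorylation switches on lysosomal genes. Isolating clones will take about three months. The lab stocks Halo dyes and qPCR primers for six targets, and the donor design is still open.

Best answer: You're about to make a slow commitment to an attachment system, and the attachment is itself a perturbation. A ligand meant only to deliver an enzyme can reduce the amount of its target while delivering no useful activity. Success with another protein won't tell you which you'll get.

Those dyes make Halo attractive, but with dTAG-PPP2CA, increasing doses of the chloroalkane bridges PhosTAC7 and HDPIC leave progressively less TFEB-Halo, with no mobility shift. Whether covalent labelling and geometry are to blame is unresolved. You might spend three months getting flat qPCR results and decide that dephosphorylation does nothing, without ever having achieved it.

Start with bromoTAG. Joined to dTAG by non-covalent BDPIC, it lets that very phosphatase dephosphorylate TFEB quickly. Before ordering donors, validate your intended fusions by overexpression alongside active PPP2CA, inactive H118Q or dTAG alone, at matched levels. Run a dose series around 100 nM for two hours, and score TFEB abundance separately from phosphorylation. You want a shift that requires compound and active enzyme, and that is blocked by a 10- to 100-fold excess of a non-degrading ligand for either tag. Then make the knock-ins, and repeat the blot in them before interpreting any qPCR, because the shift can be smaller at endogenous levels.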